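What does a sample do while nobody is working on it? On a nasal swab, enzymes from the nose can chew through RNA all the way to the testing laboratory. Putting a protease in the collection tube keeps the RNA stable for days, probably by eliminating them at the outset.

In archived plasma, the change is quieter. Apolipoprotein F gradually parts from LDL, the cholesterol carrier, even at −80°C, and turns up as a separate peak when components are sorted by size. Swab and plasma alike reach the instrument in a different state from the one that mattered.

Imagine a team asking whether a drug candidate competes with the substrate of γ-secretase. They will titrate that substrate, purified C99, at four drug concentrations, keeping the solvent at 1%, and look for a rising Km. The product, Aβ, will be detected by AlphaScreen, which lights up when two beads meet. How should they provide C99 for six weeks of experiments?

Making it all at the start would introduce another unattended interval in which molecules can rearrange. Those weeks would be the swab's journey or the plasma's shelf life. Here the stored C99 probably changes so that the Aβ later cut from it clumps, perhaps with C99, drawing beads together and overstating scarce product. The resulting Km error, whose direction is unknown, could suggest the wrong mode of inhibition.

There is no established preservative here, and no separate peak to add back. The team should purify C99 for every run and use it immediately, testing all drug concentrations together. Limited evidence indicates that frozen C99, particularly after a week, can sustain a high plateau while low-substrate signals turn noisy, lag or climb in stairs. Synthetic standards won't show this, so the team should serially dilute real reactions and check that every dilution implies the same original concentration.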